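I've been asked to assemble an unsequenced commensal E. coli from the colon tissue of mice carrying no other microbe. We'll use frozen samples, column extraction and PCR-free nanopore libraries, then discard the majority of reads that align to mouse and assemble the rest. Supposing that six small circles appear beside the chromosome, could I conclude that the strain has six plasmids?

Other gut bacteria would be the usual worry, but these mice have none.

What bothers me is treating everything unaccounted for as one substance, which overcounts it whenever anything else contributes. In gel shifts, DNA absent from the free band gets called bound even when some has merely precipitated. Here, mouse repeats absent from the alignment would get called bacterial. Human repeats can assemble into false plasmids, so I suspect that mouse repeats could too, making six an overcount.

I couldn't conclude it yet, because unaligned reads need not come from the bacterium. I'll also select for Dam 6-methyladenine, which mice lack and which I can call without a bacterial reference. My trial cutoff will be three confidently called Dam sites per read, with at least half methylated. After reassembling, I'll examine all six circles. Real plasmids should carry the mark and match no mouse repeats, while any with too few sites to score will need follow-up by PCR.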